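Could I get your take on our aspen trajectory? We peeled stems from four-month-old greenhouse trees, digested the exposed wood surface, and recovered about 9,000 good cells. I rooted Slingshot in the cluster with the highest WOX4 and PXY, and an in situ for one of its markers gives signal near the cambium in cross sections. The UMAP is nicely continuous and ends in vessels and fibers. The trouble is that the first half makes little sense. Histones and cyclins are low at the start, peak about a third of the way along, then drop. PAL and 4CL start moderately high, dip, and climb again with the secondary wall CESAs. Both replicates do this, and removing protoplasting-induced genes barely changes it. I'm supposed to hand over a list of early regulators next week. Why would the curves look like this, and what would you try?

I suspect your root cluster is mostly ray parenchyma, an endpoint, and the real start is near the cell cycle peak. Bark usually separates through the cambium or youngest xylem, so most initials leave with the peel. Rays can then rank highest for WOX4 and PXY, and they express PAL and 4CL moderately. Slingshot would run backward from rays into dividing xylem mother cells, and forward into vessels and fibers, producing both curves. Rays cross the cambium, so your in situ could fit this too.

This doesn't happen in every prep, and the cluster could mix cambial cells with parenchyma or doublets. It could also contain real, slowly dividing initials, which would explain the delayed cyclin peak but less easily the PAL and 4CL.

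I'd check in this order:

- Look for photosynthesis genes in the root cluster, which favor rays. Near-absent ANT and PEAR1 across the dataset suggest initials and phloem left with the bark.
- Correlate all clusters with whole transcriptomes of microdissected poplar rays, vessels and fibers. Assign endpoints where correlation and shared upregulated genes agree.
- Score the root cluster against the AspWood cryosection profiles. Initials should match the cambial zone, while parenchyma should express genes persisting into mature wood, including starch and storage genes.
- Subcluster it and see whether WOX4 and PXY occur in the same cells as PAL and 4CL. If they separate, split the cluster. Strong secondary wall CESAs there could mean doublets or ambient RNA, though rays also build secondary walls.
- Reexamine the in situ for radial streaks extending into the wood. A tangential section will distinguish rays from fusiform cells more clearly.

If it looks like rays, set it and its precursors aside as a separate lineage, recompute the variable genes and PCA, and root in the dividing cells. Run Slingshot on PCs, since UMAP can exaggerate continuity. You should see division, then expansins, then secondary wall genes, then XCP1 and XCP2 in vessels. If it looks like true cambium, keep the root.

For next week, run tradeSeq and prioritize transcription factors that rise between the division peak and the secondary wall CESAs in both replicates. That stretch keeps its direction under either root, so the list holds even if the checks are inconclusive. Call them candidate regulators of early xylem differentiation, and digest the inner bark surface next time to recover the initials.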